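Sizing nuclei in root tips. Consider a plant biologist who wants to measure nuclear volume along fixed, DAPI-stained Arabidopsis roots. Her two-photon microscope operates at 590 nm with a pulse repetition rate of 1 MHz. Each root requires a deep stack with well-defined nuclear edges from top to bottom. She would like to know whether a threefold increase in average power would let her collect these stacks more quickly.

A hasty calculation would cube the power ratio, predict 27-fold faster fading and reject a setting that might be useful. That prediction fails for fixed, antifade-mounted DAPI in cultured cells at 590 nm and 80 MHz, where tripling within 2.5–10.5 mW accelerates fading about 3–9 times. Borrowing the ninefold ceiling would be equally unjustified. At 1 MHz, each pulse carries 80 times the energy for the same average power, and roots are a different specimen.

She should measure how much fading a given photon yield costs on her own instrument. On spare roots, she takes a brief image of six fresh fields at similar depth, all at one low power. She then scans three at her normal power and three at the candidate power until fading shows, with unchanged gain and no clipped pixels. For each nucleus, she plots the surviving fraction of signal against summed background-subtracted counts divided by brightness in that first image.

She switches if the candidate curve runs no lower and the tissue is undamaged. A steeper decline or any damage means sizing the nuclei at her normal power.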